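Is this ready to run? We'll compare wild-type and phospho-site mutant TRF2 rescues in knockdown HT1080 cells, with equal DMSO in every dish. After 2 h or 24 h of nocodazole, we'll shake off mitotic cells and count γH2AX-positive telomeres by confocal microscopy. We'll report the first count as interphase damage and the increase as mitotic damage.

Solvent effects are a common concern, but your DMSO is matched.

What bothers me is that one time cutoff defines both categories for every genotype. Such a boundary holds only if the genotypes share the same kinetics. Otherwise, early responders land in the wrong category.

Yours assumes the usual delay of about four hours before arrested telomeres become deprotected. In colcemid-treated fibroblasts, one TRF2 substitution seems enough to shorten it. Should that carry over to your cells and drug, you would inflate interphase damage and understate mitotic damage, possibly by the whole 2 h excess.

Before running, add untreated coverslips for every allele and score 45 interphase nuclei in each of three biological replicates. Verify with control and vector lines that knockdown raises nuclear foci and wild type suppresses them. Compare mutant with wild-type rescue within each preparation, and leave any 2 h excess unlabelled until then. If the mutant's nuclei prove normal, report that excess as evidence of accelerated mitotic deprotection.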